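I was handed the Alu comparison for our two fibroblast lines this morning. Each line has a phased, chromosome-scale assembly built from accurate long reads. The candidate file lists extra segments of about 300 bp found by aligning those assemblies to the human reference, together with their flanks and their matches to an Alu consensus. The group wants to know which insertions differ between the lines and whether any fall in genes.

Do I need extra masking? That matters when insertions are inferred from partial read evidence: 7SL reads can pass for Alu, and pairs with extreme fragment lengths can suggest insertions near existing Alus. My candidates are assembled extra sequence between aligned flanks. A resident 7SL copy simply aligns to its reference counterpart, and fragment length never enters the call. Wide masks would only discard real insertions.

I'll proceed normally: check the flank alignments, confirm each segment's Alu annotation, look for target site duplications, compare the lines and intersect with genes.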